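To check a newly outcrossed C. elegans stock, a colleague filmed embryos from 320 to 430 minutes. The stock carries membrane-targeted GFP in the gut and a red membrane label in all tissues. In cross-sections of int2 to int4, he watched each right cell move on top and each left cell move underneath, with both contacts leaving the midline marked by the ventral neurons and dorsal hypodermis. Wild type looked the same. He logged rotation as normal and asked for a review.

A ring has rotated when its cells have changed position, and their boundaries show whether that has happened. Mistakes arise when nuclei stand in for cells, because nuclei can lie dorsal and ventral in a pair that is still left and right. His GFP marks membranes, however, so the shapes he followed were the cells themselves. Both contacts moved around the gut, and the films began early enough to show that the right cell went dorsally. His entry is sound, and he can use the stock without further imaging.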